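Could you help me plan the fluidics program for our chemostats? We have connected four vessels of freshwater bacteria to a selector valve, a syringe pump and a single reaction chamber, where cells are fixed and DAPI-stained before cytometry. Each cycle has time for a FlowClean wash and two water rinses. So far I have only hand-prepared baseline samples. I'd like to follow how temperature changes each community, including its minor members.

Build the program around 1% FlowClean. Neat and 10% solutions can alter fingerprints, probably through protease and detergent lingering in the chamber, and that could pass for a temperature response. Full strength hardly beats water at removing cells anyway.

First, mix 10 mL of cleaner with 990 mL of ultrapure water. Flush everything the sample touches, from selector valve to cytometer inlet, after each reading. Follow with both ultrapure water rinses.

Next, validate it, because this recipe has narrow support and your hardware differs. Process about ten alternating culture and water pairs with full staining. Divide each blank's cell concentration by that of the preceding culture and multiply by 100. Plan on about 1–4% carryover, and don't write 0.1% into your acceptance criteria.

Then compare DAPI versus forward-scatter plots of one pre-fixed reference after cleaner washing, water washing and hand preparation. Keep the weakest wash that gives near-minimal carryover with patterns inside replicate variation.

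Finally, log the vessel order. A minor member at a few percent of its concentration in the previous vessel may have come from there.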